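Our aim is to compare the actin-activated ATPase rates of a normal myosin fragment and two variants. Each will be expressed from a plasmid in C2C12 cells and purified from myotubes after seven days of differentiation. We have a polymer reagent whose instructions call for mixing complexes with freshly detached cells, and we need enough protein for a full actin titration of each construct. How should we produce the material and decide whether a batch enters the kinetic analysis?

Each ATPase curve begins with protein made in myotubes, whose muscle chaperones this myosin needs in order to fold. Polymer transfection of suspended C2C12 cells can give little expression and, judging by appearance, poor differentiation. The first may follow from the second, although the cause is unsettled. Following the supplied instructions could therefore leave too little protein to titrate.

We will instead transfect attached cells at about 95% confluence. Per 35 mm dish, 2 µg DNA and 8 µL reagent will stand in 200 µL serum-free DMEM for 15 minutes at room temperature. These amounts are for GenJet, and another polymer will need its ratio checked. We will replace the culture medium with another 200 µL of serum-free DMEM and add the complexes, since using only half this total volume can reduce expression. After 20 minutes at 37 °C, cells will receive 2 mL warm growth medium for 3.5 hours, a DPBS rinse, and differentiation medium, renewed daily.

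We will record fusion and expression on day 7. Well-fused batches with enough protein will proceed to kinetics, and the rest will be remade.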